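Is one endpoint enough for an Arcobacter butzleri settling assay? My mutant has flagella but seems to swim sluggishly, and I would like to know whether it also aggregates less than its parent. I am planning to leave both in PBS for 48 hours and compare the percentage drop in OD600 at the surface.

Sluggish swimming with flagella present suggests a partial defect, which your endpoint might miss. In Campylobacter jejuni, the cjridA mutant's partial defect shows repeatably at 24 hours in Mueller-Hinton broth with 0.002% Tween-20. Only informal experience says that PBS, plain broth or waiting 48 hours obscures it, and Arcobacter could differ altogether. Start with that Tween-20 condition, alongside parent and aflagellate controls, but compare all three media using separate tubes at about 2, 6, 24 and 48 hours. Keep PBS if it separates your strains, and don't call the mutant normal from one endpoint.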